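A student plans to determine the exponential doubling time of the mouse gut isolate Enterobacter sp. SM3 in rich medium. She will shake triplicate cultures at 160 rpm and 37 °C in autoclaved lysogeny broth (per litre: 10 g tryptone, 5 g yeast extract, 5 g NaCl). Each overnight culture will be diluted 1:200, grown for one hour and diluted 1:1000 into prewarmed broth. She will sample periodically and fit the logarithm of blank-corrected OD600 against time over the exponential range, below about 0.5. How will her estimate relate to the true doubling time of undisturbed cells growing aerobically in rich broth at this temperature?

Her estimate should closely match the true doubling time, within ordinary measurement and replicate error.

During steady exponential growth, blank-corrected OD600 at low density is approximately proportional to biomass, which doubles at the same rate as cell number. The slope of ln(OD600) against time therefore gives the growth rate, and ln(2) divided by that slope gives the doubling time. The first hour lets cells recover from stationary phase, and prewarming avoids a temperature shock at transfer. The total dilution of 200,000-fold makes spent medium negligible and allows many generations of growth before the culture becomes measurably turbid. Shaking should supply enough oxygen at these low densities, and brief sampling barely disturbs the cells.

Broth strength could affect the result if nutrients were scarce enough to limit growth during the fitted interval. However, 10 g of tryptone and 5 g of yeast extract per litre is standard full-strength LB, which supports enteric bacteria to an OD of several units. Over most of her range, the cells have consumed only a small part of that supply, so a modest change in strength would mainly alter the final yield. Growth does slow as preferred nutrients run out, but she is fitting only the exponential portion. This medium is also exactly the kind of rich broth for which she wants the rate.

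The mean of her three fitted doubling times, reported with their spread, is therefore a sound estimate.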